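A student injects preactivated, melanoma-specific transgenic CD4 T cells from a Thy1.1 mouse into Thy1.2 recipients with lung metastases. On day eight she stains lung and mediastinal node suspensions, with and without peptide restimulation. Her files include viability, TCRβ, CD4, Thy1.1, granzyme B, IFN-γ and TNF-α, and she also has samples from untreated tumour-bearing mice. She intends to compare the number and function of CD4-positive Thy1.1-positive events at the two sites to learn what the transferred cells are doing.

**1. Define donors by Thy1.1 before looking at CD4. Why does this matter more than any other step?**

By day eight, many donors in a tumour-bearing lung may have no detectable CD4. These cells tend to be richer in granzymes and better at killing, but less often make IFN-γ and TNF-α together. Her double-positive gate would undercount donors, understate cytotoxicity and inflate polyfunctionality, probably more in lung than in node. Stretching it over dim events would still miss the negative cells. She should use suspensions that have had no CD4 enrichment, select live singlets and set the Thy1.1 boundary on the untreated mice.

**2. How should she calculate and present the results?**

She splits the donors by CD4 and measures the negative fraction, f, for each tissue in unstimulated samples, since restimulation can reduce CD4. She then presents counts, granzyme and peptide-induced cytokines for all donors and both subsets.

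Total donors = CD4-positive count / (1 − f).

Overall frequency = (1 − f) × frequency in CD4-positive donors + f × frequency in CD4-negative donors.

If f were one third, for example, the true count would be 1.5 times her original figure.

**3. What would show that the extra events are functional T cells, and what would remain unproven?**

They should express TCRβ, answer their peptide and lack CD8, B-cell, NK, myeloid and erythroid markers. A CD4 stain after permeabilisation tests for internalised protein. To measure killing, she incubates each sorted subset with equal numbers of differently labelled MHC-II-positive targets carrying cognate or irrelevant peptide, starting at ten effectors per target for 16 hours. Percent killing equals 100 × (1 − R/R₀), using the surviving cognate-to-irrelevant ratios with effectors (R) and without (R₀).

She should report input purity and CD4 expression, but only stringently sorted input could separate conversion from outgrowth. The subset has not been shown to be necessary for tumour control, and the evidence covers only one receptor specificity.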